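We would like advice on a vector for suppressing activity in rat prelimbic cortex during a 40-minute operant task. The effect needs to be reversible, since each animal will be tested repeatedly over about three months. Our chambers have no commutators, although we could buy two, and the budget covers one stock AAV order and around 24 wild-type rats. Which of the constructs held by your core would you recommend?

I can't see your core's list, but I'd ask for the inhibitory DREADD AAV8-CaMKIIα-hM4D(Gi)-mCherry (AAV5 is also fine). It needs no tether, one ligand injection covers 40 minutes, and expression lasts for months. Avoid DIO or FLEX versions, which need Cre. Choose hSyn instead if you want all neurons rather than mainly pyramidal cells.

Inject about 0.5 µl per side at roughly 3 to 5 × 10¹² vg/ml, near AP +3.0, ML ±0.6 and DV −3.8 mm from skull, and allow four weeks. Give deschloroclozapine at 0.1 mg/kg i.p. 15 minutes before testing, counterbalanced with vehicle and at least 48 hours apart. CNO at 3 mg/kg, 30 minutes beforehand, also works but partly converts to clozapine.

I'd use two rats to check spread first, then 13 for hM4Di and nine as controls receiving the same ligand. Use mCherry-only virus for those if the core can spare some, or sham surgery otherwise. Suppression is partial, so confirm it with c-Fos or recordings, and repeat your first test at the end to check that the effect holds.

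Buy commutators only if you need silencing within individual trials, in which case I'd use stGtACR2. Muscimol through cannulae is a stronger fallback, but tolerates only a limited number of infusions.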